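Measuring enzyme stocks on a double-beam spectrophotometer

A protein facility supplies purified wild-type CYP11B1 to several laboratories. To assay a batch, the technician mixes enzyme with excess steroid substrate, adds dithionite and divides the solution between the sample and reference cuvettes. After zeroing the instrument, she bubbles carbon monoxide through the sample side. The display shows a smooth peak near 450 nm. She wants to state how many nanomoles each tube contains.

Anything that absorbs equally in both beams is invisible in the recorded trace. For CYP11B1 this includes some of the enzyme itself, because dithionite achieves only partial reduction even at substrate saturation. The unreduced portion cannot bind CO and sits unchanged in both cuvettes. The CO complex is also unstable. A well-shaped peak therefore understates the batch, by an amount that must be checked for each preparation.

The essential changes are to remove enzyme from the reference beam and to replace substrate with Cymal-5.

1. Dilute two portions to approximately 1 µM in room-temperature buffer containing 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Use 1 cm cuvettes and scan against matched enzyme-free buffer at every stage. Unliganded enzyme peaks near 417.5 nm, whereas an initial 392 nm maximum suggests a bound substrate-like compound.
2. Bring one portion to 5 mM Cymal-5. This detergent allows complete formation of the reduced CO complex, a property that other detergents cannot be assumed to share.
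3. Add a few grains of fresh dithionite and store the spectrum. Gas gently with CO and follow the 448 nm band to its maximum. A surviving 392 nm band reveals ferric enzyme, and one at 420 nm points to inactive P420.
4. When conversion is complete, subtract the stored spectrum. Stock concentration in µM equals (ΔA450 − ΔA490) × dilution factor / 0.091.
5. To the other portion add only 400 µM 11-deoxycorticosterone, from concentrated DMSO solution. Verify a full shift to about 392 nm that further steroid does not increase. A low-spin shoulder calls for a check on competing ligands such as imidazole. Calculate µM as A393 × dilution factor / 0.096.

Compare the results, preferring the ferric value if reduction was incomplete or P420 accumulated. It uses a general P450 coefficient and may include inactive heme, so it demands pure protein and a clean shift. Multiply the accepted concentration by the tube volume in millilitres to obtain nanomoles. Discard the Cymal-5 portion, since the detergent may interfere with activity measurements.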